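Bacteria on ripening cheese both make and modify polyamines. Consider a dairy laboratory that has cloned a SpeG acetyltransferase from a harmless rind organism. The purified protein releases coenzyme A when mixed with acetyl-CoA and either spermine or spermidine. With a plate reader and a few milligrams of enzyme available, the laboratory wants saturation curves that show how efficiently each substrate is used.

The decisive precaution is to keep the enzyme with polyamine from the first dilution and to add acetyl-CoA last. SpeG has an allosteric polyamine site between its subunits, and filling it may prime catalysis. Enzyme diluted in plain buffer and used to start the reaction can appear roughly a thousand times less efficient, with a sigmoidal spermine response that primed enzyme lacks.

1. Make 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100. Omit albumin, since it can be acetylated.
2. Bring tag-cleaved, reductant-free protein to 100 µg/mL in this buffer with 4 mM test polyamine. Freeze aliquots at −80°C.
3. Prepare a 40× stock in buffer with 0.4 mM polyamine, aiming initially for final monomer concentrations of 1 nM with spermine or 2.5 nM with spermidine.
4. Dilute it twentyfold into buffer holding twice each test concentration, reaching 1.5 mM final. Add the 10 µM carryover to each final value.
5. Pre-incubate 50 µL per well. No required duration is established, so extend it until rates level off.
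6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow up to five minutes at 22°C, cutting time or enzyme to keep consumption near 10%.
7. Quench with 100 µL of 6 M guanidine-HCl, followed by 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 405–412 nm against matched enzyme-free blanks and thiol standards.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K its half-saturating value, with n free and then fixed at 1. Recheck handling if K is millimolar or spermine appears cooperative.

Evidence for priming covers few homologs, and other assay conditions may contribute to the gain. Test the rind enzyme primed and unprimed with everything else matched, and report the order of addition.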